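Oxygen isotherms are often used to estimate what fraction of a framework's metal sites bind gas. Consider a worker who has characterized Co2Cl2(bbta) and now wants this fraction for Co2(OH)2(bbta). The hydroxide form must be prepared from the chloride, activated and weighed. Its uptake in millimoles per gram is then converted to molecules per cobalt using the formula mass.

The customary preparation uses aqueous KOH, which can deposit appreciable Co(OH)2. That solid is weighed as framework, making sites appear inactive. Prepare the sample with plenty of weak base instead. Cover each milligram with 1 mL of 1 M aqueous ammonia, leave it for a day at room temperature, and filter, performing three such treatments altogether. Ammonia keeps hydroxide dilute while continually replacing it. Success varies among laboratories, so examine the washed, activated product for residual chlorine, Co(OH)2 reflections, and low carbon and nitrogen before calculating occupancy.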